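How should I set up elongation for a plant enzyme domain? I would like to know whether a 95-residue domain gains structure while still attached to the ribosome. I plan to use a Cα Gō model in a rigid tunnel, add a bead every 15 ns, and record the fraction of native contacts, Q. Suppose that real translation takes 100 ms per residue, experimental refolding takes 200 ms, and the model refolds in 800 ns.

A quick run at 15 ns could show early structure that your domain would never form at a realistic pace. People often assume that accelerating synthesis can only leave a chain less folded, but excessive speed inside a rigid tunnel raises Q. This is known for Brownian dynamics of the 64-residue protein CI2 in a purely repulsive ribosome. That model refolds in about 300 ns, has excess contacts at around 10 ns per residue, and is converged at 100 ns. Your protein and tunnel may have a different threshold, so find your own interval as follows.

1. Scale the contact energy and dihedral barriers together until the model matches the experimental folding free energy. Do not overstabilize it to save time, since that can leave partly folded chains lodged in the tunnel.

2. Measure the refolding time of that calibrated model in solution. I will use your supposed 800 ns.

3. Estimate an interval that preserves the real ratio of synthesis time to refolding time. The simulated interval equals the real time per residue × (simulated refolding time / experimental refolding time). Your figures give 100 ms × (800 ns / 200 ms) = 400 ns per residue. This is the most important change, because your proposed growth is more than 25 times faster.

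4. Run about 50 production trajectories at 400 ns per residue and about five at 4,000 ns, keeping everything else identical. The formula is only a starting estimate, and the slow runs tell you whether it is adequate.

5. Calculate mean Q at each chain length for both sets, estimating uncertainty from the variation between trajectories.

6. Keep 400 ns if the profiles agree within sampling uncertainty. Otherwise, lengthen the interval and repeat the tenfold comparison.

Drop the 15 ns schedule, start at 400 ns, and judge early folding from the profile that passes this check.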